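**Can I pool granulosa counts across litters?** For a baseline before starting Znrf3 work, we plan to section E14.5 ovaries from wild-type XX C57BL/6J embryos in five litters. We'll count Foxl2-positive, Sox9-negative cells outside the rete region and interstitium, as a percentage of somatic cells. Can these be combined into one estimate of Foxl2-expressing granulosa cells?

**Best answer.** Pooling won't rescue a marker rule that also catches another population, as can happen when the rule is taken into altered tissue. In sex-reversing XY Znrf3 mutants, Foxl2-expressing supporting-like cells expand and appear to escape the rete region. Counts there run high, and need Pax8 staining plus transcriptome confirmation.

Your ovaries are wild-type XX, however, which is the setting that the rule was made for. Supporting-like cells normally stay near the rete, and you already exclude that region.

Combine them as planned. Space sections evenly, calculate one percentage per embryo, and average within litters. Then report the overall granulosa estimate with its variation among the five litters.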